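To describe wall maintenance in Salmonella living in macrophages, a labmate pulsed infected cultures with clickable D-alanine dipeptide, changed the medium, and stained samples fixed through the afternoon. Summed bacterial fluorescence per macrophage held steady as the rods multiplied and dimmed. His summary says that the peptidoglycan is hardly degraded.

He may be right, but leftover probe can replenish a rapidly degraded wall, even against excess unlabeled D-Ala-D-Ala. That evidence comes from Chlamydia, so he should test his own system. He needs a reversible inhibitor verified to prevent labeling, including at septa, which MreB inhibitors may spare. He should chase with and without it, sampling closely through the first hour and checking viability, then withdraw it in probe-free medium. Loss followed by recovery exposes hidden replacement. Only persistence under the block would support his summary.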